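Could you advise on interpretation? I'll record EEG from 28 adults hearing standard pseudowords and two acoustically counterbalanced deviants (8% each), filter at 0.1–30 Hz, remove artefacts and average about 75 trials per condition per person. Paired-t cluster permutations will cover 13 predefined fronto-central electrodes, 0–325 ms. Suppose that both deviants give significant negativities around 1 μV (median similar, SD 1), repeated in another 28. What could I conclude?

From the listener's side, the session is a long stream of one familiar sound pattern, occasionally interrupted. The auditory system adapts to the standard and comes to expect it within a few repetitions. Attention may fade over the following minutes, but early mismatch responses persist without it, and deviants at 8% each remain rare throughout. The state of interest should therefore still hold when the trials are recorded.

A few unusually responsive listeners could in principle create a group effect. However, for three of 28 to produce a 1 μV mean alone, each would need about 9 μV, giving an SD near 3 μV and a median near zero. The stated median and SD exclude that pattern. The effect is about one standard deviation, corresponding to a t of roughly 5, and it recurs in an independent sample.

Counterbalancing makes fixed acoustic differences an unlikely cause. Rare sounds do still reach less adapted neurons, which could contribute appreciably, but this bears on how the change is detected and leaves the finding intact.

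The supported conclusion is that both deviants evoke a reliable, replicable early fronto-central negativity, consistent with a mismatch negativity, and that this is typical of the participants. Under an approximately normal distribution, roughly five in six would show a negative difference. The clusters do not establish exact onset times or sources, any difference between the deviants needs a direct comparison, and separating prediction from adaptation would need an equiprobable control sequence.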